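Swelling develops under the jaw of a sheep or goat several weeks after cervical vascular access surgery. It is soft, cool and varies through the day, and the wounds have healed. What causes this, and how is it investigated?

This is dependent edema, or bottle jaw. After neck vascular surgery, the leading cause is impaired jugular drainage from thrombosis, stenosis or an arteriovenous shunt raising venous pressure. The main alternative is low albumin from haemonchosis, fluke or Johne's disease, followed by right heart failure from a high-flow shunt or endocarditis. All can worsen while the head is down, so daily variation does not separate them.

1. Examine the animal. Confirm pitting, and check the conjunctivae, heart, body condition and flockmates. Distended facial veins or asymmetry suggest a local venous problem, pallor suggests parasites, and brisket edema with jugulars distended along their whole length suggests heart failure.

2. Measure packed cell volume, total protein and albumin, sampling from a limb to spare the jugulars. Albumin below about 15 to 20 g/L can produce edema, while a normal value points to a venous or cardiac cause.

3. Scan both jugulars from jaw to thoracic inlet with the animal standing. Look for a noncompressible segment, a focal velocity jump, or reversed, pulsatile flow cranial to a shunt. A good thrill does not exclude outflow stenosis. Scanning the swelling also excludes an abscess or salivary mucocele.

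4. If albumin is low, request a fecal egg count, fluke testing and Johne's serology or PCR, and check for proteinuria. Immature parasites can cause disease before eggs appear.

5. If the cause remains unclear, use echocardiography and venography to find cardiac disease or central obstruction. Add blood cultures if there is fever or a new murmur.

Thrombosis generally calls for catheter removal and consideration of anticoagulation, while shunt-related hypertension may need angioplasty, flow reduction or ligation. Parasites need an effective anthelmintic, and heart failure needs diuresis and treatment of its cause.

Meanwhile, raise the feed and water, and measure the swelling at the same time daily. Noisy breathing, difficulty swallowing, dullness or ataxia needs emergency veterinary attention. In a goat with carotid to jugular grafts on both sides, treat the swelling itself as an emergency, because both outflows can narrow within about four weeks and cause brain edema. This does not happen consistently, so check by scanning both veins straight away.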